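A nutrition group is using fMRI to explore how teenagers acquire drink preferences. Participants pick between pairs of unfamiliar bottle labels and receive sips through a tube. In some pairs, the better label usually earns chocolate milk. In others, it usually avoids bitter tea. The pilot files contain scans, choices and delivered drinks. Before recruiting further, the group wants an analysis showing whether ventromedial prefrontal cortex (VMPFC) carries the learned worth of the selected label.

**Question 1. How does a link between label value and VMPFC activity arise?**

Each sip updates a label's value. As the chosen label's value, Qc, grows, the teenager usually becomes surer of choosing well. VMPFC activity could follow either quantity, so a regression on Qc alone may show a convincing effect that belongs partly to confidence. The pilot cannot separate them because it never measured confidence.

**Question 2. What should the group do?**

The essential change is to collect confidence on every trial and fit it jointly with Qc.

1. Display the labels for 1.5–3.5 seconds, revealing the button mapping after a jittered delay.
2. Before the sip, collect a 50–100% rating of having picked the better label. Randomise and log the cursor's start.
3. Encourage honesty on randomly selected trials by drawing r between 50% and 100%. Ratings of at least r earn a bonus if the choice was correct. Lower ratings earn it with probability r.
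4. Compare basic Q-learning with versions using context-relative outcomes and separate confirming and disconfirming learning rates. The winner must reproduce the learning curves.
5. Model cue, response, rating and sip events, modulating the last three by side, cursor displacement and prediction error.
6. Establish the conventional cue effect using Qc, unchosen value (Qu) and any context value.
7. Refit with Qc and confidence on one pooled cue regressor, both z-scored within participant and run, with serial orthogonalisation off.
8. In an independent VMPFC mask, test both against zero and compare them by paired t-test.

**Question 3. What may the group conclude?**

Value coding beyond confidence requires that Qc survive. The group should also inspect the predictors' correlation, refit with separate milk and tea cue regressors, and test |Qc − Qu| and the previous rating, which both predict confidence. A vanished Qc effect would not prove value absent, since ratings might track internal value better than the model. Evidence is thin, and results may differ without ratings.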